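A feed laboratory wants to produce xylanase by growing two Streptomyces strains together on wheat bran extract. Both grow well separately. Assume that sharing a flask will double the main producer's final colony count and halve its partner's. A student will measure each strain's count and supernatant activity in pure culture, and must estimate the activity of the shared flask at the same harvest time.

**1. Most people would double the main producer's activity, halve its partner's and add them. What does that assume?**

It assumes that activity per counted cell is unchanged at the new densities. Amylase in Bacillus and Paenibacillus shows the risk: activity usually levels off as counts climb, which might reflect repression by starch digestion products. In those mixtures, adjusting for counts is several times less accurate than leaving the monoculture rates unadjusted and adding them.

**2. How can the student tell whether the assumption holds for this xylanase?**

She should grow the main producer by itself to its normal density, one and a half times that density and twice that density, with three cultures at each. Substrate and harvest time must match throughout. She then divides each culture's activity by its count.

**3. Which estimate should she submit?**

If those values roughly agree, doubling that strain's contribution is justified, although this says nothing about its partner. If they differ, she should submit the sum of the two pure-culture activities after testing it against a few shared flasks.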